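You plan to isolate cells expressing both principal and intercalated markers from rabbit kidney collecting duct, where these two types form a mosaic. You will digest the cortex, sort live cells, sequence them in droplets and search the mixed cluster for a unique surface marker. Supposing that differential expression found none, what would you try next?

An object with two neighbors' properties and none of its own may simply be both neighbors. Assays register an unbroken group as one individual, as when a sanitizer clumps bacterial viruses and each clump leaves a single plaque on a plate.

A principal cell attached to an intercalated cell would similarly receive one barcode. Deeper sequencing would then be wasted on a marker that doesn't exist. Real intermediates are possible in kidney, so this needs testing.

Other dissociated epithelia give doublet estimates as high as 30% or so despite sorting, probably from undigested junctions, and the platform's quoted rate excludes these. I would average the two parents' mean normalized profiles and correlate the result with the mixed cluster. A value of at least 0.99, above either parent's, plus higher counts and concentrated DoubletFinder calls, would mark this cluster as putative doublets, provided that it also lacks distinctive non-surface markers, including proliferation genes. If counts were at singlet level, I would keep it and seek co-expression in tissue sections.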